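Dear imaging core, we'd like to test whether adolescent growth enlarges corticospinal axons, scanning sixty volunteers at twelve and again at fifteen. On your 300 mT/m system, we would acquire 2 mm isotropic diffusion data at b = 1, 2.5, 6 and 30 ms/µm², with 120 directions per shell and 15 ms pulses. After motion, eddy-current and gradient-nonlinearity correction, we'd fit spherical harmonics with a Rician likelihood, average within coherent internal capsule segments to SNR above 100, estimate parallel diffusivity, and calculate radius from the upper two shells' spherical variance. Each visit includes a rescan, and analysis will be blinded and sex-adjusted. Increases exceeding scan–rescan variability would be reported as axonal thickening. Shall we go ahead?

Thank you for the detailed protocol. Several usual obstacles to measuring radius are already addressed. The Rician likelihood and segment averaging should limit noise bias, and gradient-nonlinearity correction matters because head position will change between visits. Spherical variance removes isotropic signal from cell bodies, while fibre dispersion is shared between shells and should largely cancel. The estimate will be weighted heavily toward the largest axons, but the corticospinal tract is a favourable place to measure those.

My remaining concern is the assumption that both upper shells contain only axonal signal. What else could survive strong diffusion weighting and still depend on direction? Extracellular water has largely decayed, but glial processes are narrow tubes too. Unless their orientations are perfectly balanced, they contribute to spherical variance, and the weighting toward large radii gives thick ones disproportionate influence. Glia may well change during adolescence, so an increase could exceed scan–rescan variability without any axon having grown. I cannot say how large this effect would be, but your present analysis would not expose it.

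Fortunately, a check needs no extra scanning. A purely axonal signal must give the same radius from its spherical mean as from its variance, while a second, differently oriented population would tend to separate them.

Please go ahead with the acquisition, but derive both radii from b = 6 and 30. Before attributing growth to axons, require no systematic offset and agreement approaching that between rescans, treating even this as support rather than proof. If disagreement persists, report both as effective MR radii that may include glial signal.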